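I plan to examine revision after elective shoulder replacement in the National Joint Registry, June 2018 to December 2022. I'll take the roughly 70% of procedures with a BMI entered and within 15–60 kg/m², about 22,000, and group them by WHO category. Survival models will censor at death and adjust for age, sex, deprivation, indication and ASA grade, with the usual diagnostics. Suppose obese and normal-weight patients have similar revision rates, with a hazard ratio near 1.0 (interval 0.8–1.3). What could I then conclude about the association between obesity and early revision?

Let's follow a patient through. At assessment, her BMI is either entered or missed. If older or sicker patients are missed more often, our case mix shifts, but we adjust for age, ASA grade and deprivation. To bias the hazard ratio, recording would need to depend on later revision risk differently in obese and normal-weight patients, beyond those factors. Entry precedes the outcome and probably reflects hospital habit, so a distortion large enough to hide a major effect is unlikely. We can compare revision rates in included and excluded patients as a check.

She then goes home and loads the implant. Her weight may drift, but few patients move between obese and normal weight within this follow-up, so our label holds. If the shoulder troubles her, we count it only when a surgeon revises it. Reluctance to reoperate on heavier patients could hide some failures, although infection and recurrent dislocation often force the decision, and revision itself is still correctly measured.

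We can therefore conclude that, among elective patients with a recorded BMI, there is no evidence of an adjusted association between obesity and early revision, over at most about four and a half years. The data are compatible with a hazard 20% lower to 30% higher, so a large increase is unlikely while a modest one remains possible. This does not establish equal function or long-term implant survival.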